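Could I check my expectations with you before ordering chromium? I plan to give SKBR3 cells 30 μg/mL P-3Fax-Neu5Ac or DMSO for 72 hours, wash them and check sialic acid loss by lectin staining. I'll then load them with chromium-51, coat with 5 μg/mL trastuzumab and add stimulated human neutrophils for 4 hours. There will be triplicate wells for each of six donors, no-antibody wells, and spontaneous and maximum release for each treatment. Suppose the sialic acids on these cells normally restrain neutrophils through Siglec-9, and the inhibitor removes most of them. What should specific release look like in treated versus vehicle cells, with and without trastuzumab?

Chromium release reports loss of label from the tumour cells, so the first question is whether inhibitor treatment could change that without changing neutrophil activity. Treated cells might load differently or leak more. Your separate spontaneous and maximum release values correct for this, provided spontaneous release stays modest, ideally below about 20 to 25% of maximum. This inhibitor is generally well tolerated at your dose, roughly 50 µM, and washing leaves little to act on the neutrophils over four hours.

Removing sialic acid could also alter HER2 abundance or accessibility, so that more killing simply reflects more bound antibody. However, trastuzumab recognises a protein epitope, SKBR3 cells carry very abundant HER2, and 5 µg/mL, about 33 nM, is near saturation. Binding would have to rise substantially to explain a clear gain, which is unlikely. You can confirm this by staining for bound trastuzumab alongside the lectins.

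If sialic acids imposed no restraint, treated and vehicle cells should give similar antibody-dependent release. Under your assumption they should separate, but only when antibody is present, because lifting an inhibitory signal does not supply the Fc receptor engagement that drives neutrophil killing.

I would therefore expect specific release near zero, perhaps a few percent, for both treatments without trastuzumab. With trastuzumab, vehicle cells should show clear killing and treated cells more. As a rough illustration at around 50 neutrophils per target, 15 to 30% might become 25 to 45%. Donors will differ considerably in absolute killing, so look for a consistent increase within each donor. Assigning that increase specifically to Siglec-9 would take receptor blockade, but your design suits the prediction, and I would order the chromium.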